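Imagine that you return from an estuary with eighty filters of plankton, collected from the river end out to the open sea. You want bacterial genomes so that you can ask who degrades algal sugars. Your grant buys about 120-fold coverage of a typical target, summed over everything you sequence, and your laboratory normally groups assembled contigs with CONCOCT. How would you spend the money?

Sequencing everything is tempting, but at 1.5-fold per filter, many short contigs receive few reads or none. Add a pseudocount, take logarithms, and pieces of one genome can look unrelated. So give CONCOCT perhaps fifteen filters of contrasting salinity, at eightfold each, with fifteen separate coverage profiles. Do you need all eighty to catch local organisms? Then cluster raw read counts with a multinomial mixture, which expects zeros and gains information from additional samples. Findings here are not unanimous, so simulate both designs and see which reconstructs known genomes better.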